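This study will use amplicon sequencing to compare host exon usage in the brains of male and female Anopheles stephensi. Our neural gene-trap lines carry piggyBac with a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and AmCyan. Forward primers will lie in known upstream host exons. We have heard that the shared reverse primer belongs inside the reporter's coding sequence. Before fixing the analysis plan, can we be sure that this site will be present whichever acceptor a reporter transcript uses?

Yes. The AmCyan coding sequence survives both designed splicing and the expected bypass to a cryptic acceptor 15 nucleotides before its start codon. Bypass removes the IRES, so a primer there would drop those transcripts from the comparison, however brightly the brains fluoresce.

We will place the reverse primer within AmCyan, include controls lacking reverse transcriptase, and retain short amplicons during cleanup. Junctions will be called from the sequences themselves. Because PCR favors shorter products, wherever both forms appear we will quantify each separately before comparing the sexes.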